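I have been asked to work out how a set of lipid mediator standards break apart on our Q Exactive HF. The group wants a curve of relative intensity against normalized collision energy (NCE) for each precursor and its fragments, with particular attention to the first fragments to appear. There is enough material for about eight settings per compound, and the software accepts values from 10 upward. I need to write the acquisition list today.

My instinct is to run 10, 12, 14 and 16, but on this instrument mediator spectra often barely change below about NCE 18. I could spend half my settings measuring one spectrum.

That edge isn't established for every compound, so I'll first compare replicates at 10, 18 and 20. If 10 and 18 agree within scatter, I'll skip everything between them and add 22, 24, 27, 32 and 40. If they differ, I'll add lower points. If 20 also matches, I'll look higher. I'll fit and report curves only above the edge.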